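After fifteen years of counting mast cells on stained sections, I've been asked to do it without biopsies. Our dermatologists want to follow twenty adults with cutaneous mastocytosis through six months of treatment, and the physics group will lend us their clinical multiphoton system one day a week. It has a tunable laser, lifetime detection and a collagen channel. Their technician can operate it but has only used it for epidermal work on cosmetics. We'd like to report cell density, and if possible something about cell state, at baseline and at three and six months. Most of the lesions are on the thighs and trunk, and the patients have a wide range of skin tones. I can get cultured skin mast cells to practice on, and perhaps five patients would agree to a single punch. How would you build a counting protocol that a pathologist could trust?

I'd build it as an optical disector count, validated against your five punches, with papillary dermal density as the primary endpoint and cell state as exploratory. You will only reach about 100 to 150 µm below the surface, so deeper infiltrates go uncounted.

Start with a month's pilot on lesions across your skin tones, because melanin reduces depth and increases heating. Try 760 nm, six to eight seconds per frame and up to 40 to 50 mW in the dermis, within the device's approved limits and starting lower on pigmented skin. Use resting and stimulated cultures to learn appearances, but set thresholds in skin. Define cells by size, granular cytoplasm, a dark nucleus and lifetime. Melanophages are the main mimic, usually with much shorter lifetimes.

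Set exposure and thresholds for the long-lifetime, presumably resting cells, or you will undercount them. They can be the brighter group in culture, but in living dermis expect them to need nearly three times the exposure of short-lifetime cells. The ratio may differ with site and skin tone, so measure it at matched depths in the pilot. Inspect gaps in the collagen for faint cells, and rescan some fields with longer exposure and a lower threshold. If the long-lifetime share rises, you were missing cells.

For each patient, photograph and map two lesions and one uninvolved site. Take about four systematically placed stacks per site at 3 to 4 µm steps, covering a fixed slab, say 30 µm, from where collagen appears. Count nuclei as they come into focus within an unbiased frame, and report cells per cubic millimeter of evaluable dermis. If granules hide the nuclei, count whole cell bodies throughout. Where cells form sheets, use volume fraction. Allow 90 minutes per visit, so each round takes about five imaging days and enrollment needs staggering. Avoid rubbing lesions, which triggers degranulation, and record antihistamine use.

Punch marked sites straight after imaging, injecting anesthetic around them. Stain for tryptase and CD117, plus CD163 for macrophages, with a red chromogen to avoid confusion with melanin. Count the same slab by disector. Five biopsies will expose gross bias but won't establish a conversion factor.

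Then lock the rules, use two readers blind to visit, and repeat baseline imaging in five patients to establish the smallest detectable change. Track collagen brightness too, since fading pigment can reveal more cells and mask a response. If the pilot can't resolve cells reliably, make standardized photography and clinical scoring primary, supported by serum tryptase.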